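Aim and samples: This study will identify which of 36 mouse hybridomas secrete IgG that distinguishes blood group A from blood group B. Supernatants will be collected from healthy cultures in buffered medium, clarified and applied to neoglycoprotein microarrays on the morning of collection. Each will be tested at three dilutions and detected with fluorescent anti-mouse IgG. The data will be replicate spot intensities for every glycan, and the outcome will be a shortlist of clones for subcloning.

Sample considerations: Purified IgG can develop spurious glycan binding after unprotected freezing or low-pH elution, even when its size-exclusion profile looks normal. Such material calls for a stabilizer before freezing and for scrutiny of the spots that attract damaged antibody. Our samples go from culture to slide on the same morning, with no freezing or acid step. That source of error is absent, so we will use the standard analysis without added stabilizer, stressed controls or damage-based exclusions.

Analysis: We will remove spots with visible printing defects, subtract local background and take the median of replicates. Medium-only and secondary-only wells will define the assay background. A clone will count as positive for a glycan when its signal clearly exceeds these controls and falls with dilution. We will compare A and B structures at a dilution that does not saturate the signal, using the ratio within each sample because IgG concentrations will differ between cultures. Clones that consistently prefer one group across related structures will be confirmed by ELISA and then subcloned.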